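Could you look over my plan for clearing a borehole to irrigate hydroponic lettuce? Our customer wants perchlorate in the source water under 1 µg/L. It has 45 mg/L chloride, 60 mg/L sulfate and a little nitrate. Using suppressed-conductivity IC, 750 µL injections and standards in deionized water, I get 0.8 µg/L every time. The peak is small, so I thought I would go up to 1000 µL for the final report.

Hold off on the larger injection, and measure recovery at 1 µg/L first. Your everyday anions leave a tail that distorts perchlorate, potentially cutting readings by 30–50%. Bigger injections and lower concentrations suffer most, so your consistent 0.8 probably fails. Evidence across labs is mixed, so check by spiking a similar, perchlorate-free water and running 500, 750 and 1000 µL. Divide each response by its deionized-water counterpart, and pick an adequately sensitive volume recovering 85–115%. Divide 0.8 by the 750 µL recovery for an interim estimate, then confirm with matrix-matched standards.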